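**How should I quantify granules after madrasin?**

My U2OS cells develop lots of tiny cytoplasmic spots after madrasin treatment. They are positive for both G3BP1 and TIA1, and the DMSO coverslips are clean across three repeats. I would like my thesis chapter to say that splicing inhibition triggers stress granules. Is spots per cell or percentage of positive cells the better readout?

**Best answer**

Most people would count positive cells and test madrasin against DMSO. Either readout could give you the biology backwards, because clean controls leave no room to see suppression.

Repeat both treatments with and without 0.25 mM arsenite during the last half hour. Include isoginkgetin (100 μM, 4 h) and pladienolide B (0.5 μM, 24 h), and score area alongside positive cells. Expect arsenite granules in nearly every DMSO cell and very few cells given those two inhibitors. Titrate, as this has been examined in few lines.

Your two antibodies also recognize proteins found in other assemblies. Beside an arsenite control, take line profiles for eIF3b, eIF4B and RPS6. Try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot phosphorylated over total eIF2α. Madrasin spots characteristically lack all three markers, survive both drugs and arise without extra phosphorylation. Taken together, that warrants the name "stress-like granules".

For now, write that madrasin induces G3BP1/TIA1 puncta. Whether splicing inhibition causes them is unestablished.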